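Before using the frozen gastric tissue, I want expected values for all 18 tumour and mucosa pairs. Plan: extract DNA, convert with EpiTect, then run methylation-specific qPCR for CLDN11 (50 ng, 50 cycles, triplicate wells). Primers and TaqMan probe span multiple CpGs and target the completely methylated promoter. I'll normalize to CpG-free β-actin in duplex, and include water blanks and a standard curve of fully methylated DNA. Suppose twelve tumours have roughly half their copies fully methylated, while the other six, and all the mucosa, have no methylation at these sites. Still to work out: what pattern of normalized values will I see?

Bisulfite converts unmethylated cytosine to uracil and spares methylated cytosine, so unmethylated CLDN11 mismatches both primers and the probe at several positions. Could 50 cycles let it through anyway? Signal would require mispriming plus probe binding, or conversion failure across nearly all those CpGs on one molecule. With conversion typically around 99%, any such trace would be negligible beside half-methylated DNA.

I therefore expect two clear groups. Twelve tumours should give CLDN11/β-actin ratios of roughly 0.5 relative to the fully methylated standard, crossing threshold about one cycle later at equal input. The other six tumours and all 18 mucosae should read essentially zero, with normal β-actin amplification. Water blanks should stay negative.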